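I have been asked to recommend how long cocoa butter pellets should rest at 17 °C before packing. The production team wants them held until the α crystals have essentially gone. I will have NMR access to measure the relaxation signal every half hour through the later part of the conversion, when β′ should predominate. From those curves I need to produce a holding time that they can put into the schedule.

First I must set up a distribution fit, with CPMG echoes following about 100 µs of free induction decay. Our ordinary three-term fit, with its single fixed sinc, would label around a fifth of the signal α in converted butter. I could keep pellets waiting for crystals that had already disappeared.

Only amplitudes will float, all non-negative. For α I need exp[−½(t/T)²] at 20 equal steps across 11–13 µs. For β/β′ I need exp[−½(Bt)²]·sin(At)/(At) at 40 equally spaced A values across 0.145–0.190 µs⁻¹, with B optimised from 0.06 µs⁻¹ and then locked. Three banks of 100 log-spaced exponentials complete it: 17–45 µs counts towards β/β′, 50 µs–2 ms is semisolid, and 2 ms–1.2 s is liquid. My α fraction is its amplitude sum over the total.

That removes most of the false α, although the support comes from one butter and one spectrometer. The values are only semi-quantitative, so I won't demand an exact zero. I'll find where α levels off, take pellets from there onward for diffraction, and recommend the earliest confirmed time.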